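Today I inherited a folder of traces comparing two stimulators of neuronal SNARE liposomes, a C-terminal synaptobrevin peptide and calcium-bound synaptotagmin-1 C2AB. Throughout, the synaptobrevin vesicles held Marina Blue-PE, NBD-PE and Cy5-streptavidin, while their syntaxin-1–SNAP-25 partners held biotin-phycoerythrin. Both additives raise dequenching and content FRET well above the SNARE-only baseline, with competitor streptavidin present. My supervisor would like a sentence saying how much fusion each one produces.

A quick answer would credit the additives with amounts of fusion that may partly reflect where we put the probes. Both stimulators can look powerful with this labeling and far weaker with it reversed. Having two readouts rise together does not settle things, since both can be affected.

I can imagine how. Basic residues on syntaxin-1–SNAP-25 might extract anionic dyes without fusion. A few active synaptobrevin vesicles might also fuse repeatedly, making the content probe ratio in the products depend on who carried what. Neither idea is proven, and competitor streptavidin would prevent neither.

I'll therefore reconstitute each vesicle type with each probe set and confirm that counterparts have the same size, protein content, lipid concentration and probe spectra. Then I'll measure baseline, peptide and C2AB in both orientations on the same day, repeating with fresh reconstitutions.

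My supervisor will get both sets of amplitudes. Agreement would justify calibrating them as fusion. If the mismatch exceeds the spread among reconstitutions, I'll write that stimulation depends on labeling and that neither value, nor their midpoint, gives its extent.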